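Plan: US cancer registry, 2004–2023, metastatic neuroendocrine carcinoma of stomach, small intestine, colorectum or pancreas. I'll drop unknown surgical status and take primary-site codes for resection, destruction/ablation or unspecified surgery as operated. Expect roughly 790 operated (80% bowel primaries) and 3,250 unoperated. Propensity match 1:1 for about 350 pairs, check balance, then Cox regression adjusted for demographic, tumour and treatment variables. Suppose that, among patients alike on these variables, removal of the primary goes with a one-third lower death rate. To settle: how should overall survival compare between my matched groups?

The operated definition is slightly wider than removal of the primary. Destruction or ablation may leave tumour behind, and unspecified surgery may not have been a resection. If those patients fare like the unoperated, including them pulls the hazard ratio towards one.

To matter, they would have to form a large share of the operated group. That is unlikely with 80% bowel primaries, where surgery nearly always means segmental resection or colectomy. Ablation of a primary neuroendocrine carcinoma is unusual at any of these sites, and many unspecified operations will have been resections anyway. As a rough calculation, if 5% of matched operated patients had no advantage, a hazard ratio of 0.67 would become 0.68. Even 10%, allowing for matching to enrich gastric and pancreatic cases, gives only about 0.70. With 350 pairs and most patients dying during follow-up, the 95% interval will span roughly 0.57 to 0.79, which dwarfs that shift. The definition can stay.

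Overall survival should be clearly better in the matched operated group, with an adjusted hazard ratio near 0.67 and a Kaplan–Meier curve lying above that of the unoperated group. If hazards are roughly constant, median survival will be about half as long again, for example nine months against six. This describes the association with surgery among patients who could be matched.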